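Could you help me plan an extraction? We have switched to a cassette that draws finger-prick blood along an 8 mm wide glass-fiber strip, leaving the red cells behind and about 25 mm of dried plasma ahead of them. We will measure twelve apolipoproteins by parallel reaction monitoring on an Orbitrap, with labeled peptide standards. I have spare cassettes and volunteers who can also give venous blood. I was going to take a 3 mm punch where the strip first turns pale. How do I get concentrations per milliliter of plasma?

Replace the punch with one long piece, cut farther out. The first 5 mm past the red cells can yield nearly twice as much protein per area as the rest of the plasma zone, so your punch could inflate every concentration. Abundant and scarce proteins are both affected, and a hemolysis check will not warn you.

1. Map the cassette first, because the usual distances rest on limited evidence and the cause is unknown. Run three strips from each of at least two volunteers. Analyze consecutive 5 mm sections from the red-cell edge, and see where unnormalized recovery per area levels off.

2. Unless that map says otherwise, cut across the strip at 5 mm and 20 mm beyond the edge. Discard the near band and extract the entire 15 mm piece, making sure it lies within the plasma. Recovery still slopes gently here, so position the cuts identically every time. You are unlikely to lose a target, since the proteins extend throughout the zone.

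3. Calculate plasma volume = area × calibration factor. Your piece is 1.2 cm². Expect a factor on the order of 8 µL/cm², but determine yours against matched liquid plasma. Divide each measured amount by the resulting volume.

4. For replicate strips, plot each protein's relative deviation from its mean. If the proteins move together, use normalized response = response × (mean total protein across strips / this strip's total protein). Save the raw values, since this also removes true differences in total protein between people.

5. Require a coefficient of variation below 20% for each apolipoprotein, and examine its strip-to-liquid ratio in several volunteers. Excellent overall correlation can conceal individual biases. If you expand the panel, expect red-cell proteins to read high, and verify recovery of hydrophilic or nucleic-acid-binding proteins.

Map again if the membrane or blood volume changes, or if you encounter unusual hematocrits or shorter plasma zones.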